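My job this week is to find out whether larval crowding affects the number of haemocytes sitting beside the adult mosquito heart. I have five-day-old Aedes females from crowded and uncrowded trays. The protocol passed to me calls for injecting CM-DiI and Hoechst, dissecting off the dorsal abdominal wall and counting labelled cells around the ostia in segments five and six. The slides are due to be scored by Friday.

Dissecting the dorsal wall is standard, and its weakness lies near the thorax, where severed flight muscle soaks up CM-DiI and drowns out haemocytes. For the junction or first segment, I would count through the back of an unopened mosquito. Segments five and six are well clear of those muscles, though, so the protocol can stand. I will label, dissect and mount as written, code the slides, and tally nucleated, dye-positive cells in equal areas around the ostia. Then I will compare the totals per female between rearing densities.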